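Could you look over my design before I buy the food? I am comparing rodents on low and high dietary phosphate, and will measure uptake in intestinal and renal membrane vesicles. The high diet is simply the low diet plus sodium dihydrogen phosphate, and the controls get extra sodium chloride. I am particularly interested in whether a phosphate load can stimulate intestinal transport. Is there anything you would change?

Yes, I would match the diets' pH. Your supplement acidifies food, which sodium chloride cannot mimic. Use about 60% dibasic and 40% monobasic phosphate by moles, targeting pH 7.2. Test every diet, including the low one, as an identical water slurry, adjust until they agree, and balance the cations.

Stimulation reported with acidic diets has not been reproduced after such matching, although findings are few and mixed. Check by keeping your original high diet as a third group, and attribute stimulation to phosphate only if the blend also causes it.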